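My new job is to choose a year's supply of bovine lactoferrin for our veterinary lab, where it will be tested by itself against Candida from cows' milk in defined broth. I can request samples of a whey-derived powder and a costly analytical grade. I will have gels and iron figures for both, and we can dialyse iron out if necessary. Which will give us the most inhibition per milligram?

My instinct is to buy the cleanest protein and empty its binding sites. But that assumes available sites determine potency. Filling them does knock out an active powder, yet emptying them can leave a very pure product still about eightfold behind powder treated the same way. Gels won't decide it for me. Fragments or other milk proteins might contribute, but the cause is unresolved, and faint extra bands aren't proven predictors.

So the samples must go into a replicated, head-to-head minimum inhibitory concentration assay with one of our isolates in our broth. Should both give real endpoints within replicate spread, I can buy on price and log the lot.

Should they separate, I'll need six preparations, with each product as received, depleted and loaded with iron. I must requantify protein after dialysis and get saturation from ICP-MS before testing them together. If depletion lifts the poorer product to match, I'll attribute the gap to iron. If it persists with both similarly low in iron, I'll record an unidentified product difference.

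The bulk order will go to the lot that earns it in the assay.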